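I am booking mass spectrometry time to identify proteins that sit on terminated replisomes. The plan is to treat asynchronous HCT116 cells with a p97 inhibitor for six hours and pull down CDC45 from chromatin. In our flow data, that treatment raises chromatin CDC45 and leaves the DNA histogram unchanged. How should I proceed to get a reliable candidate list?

First check that those replisomes have terminated. Inhibiting p97 appears to stall all phases together, preserving the histogram, so you could be purifying stalled forks.

Pulse with 10 µM EdU for 20 minutes before treatment, wash, and add drug or vehicle. At zero, three and six hours, locate undivided labelled cells using (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Vehicle cells should advance from about 0.5 towards 1. If treated cells trail them, prepare your material by LRR1 depletion instead, after verifying normal DNA synthesis.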